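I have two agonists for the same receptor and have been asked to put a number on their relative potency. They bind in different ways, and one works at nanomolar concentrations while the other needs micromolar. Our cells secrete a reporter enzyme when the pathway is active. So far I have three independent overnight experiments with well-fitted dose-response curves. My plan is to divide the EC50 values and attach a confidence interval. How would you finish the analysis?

First find out whether the answer depends on when you read the plate. A secreted reporter sums the response since dosing. A fast agonist's EC50 may settle early while a slow one's keeps falling, so longer incubations favor the slow compound. The ratio can move by tenfold or more, and your confidence interval would show none of this. Different binding modes and widely separated concentrations make the check especially worthwhile.

1. Collect complete curves for both compounds at an early and a late time, keeping cells, medium and solvent matched. For an interferon reporter, begin with 8 and 24 hours. Leave room in the dilutions for an EC50 to move 100-fold, and make sure the early signal defines a bottom and a top plateau.

2. Within each experiment, compute R(t) = EC50_B(t)/EC50_A(t) at both times and S = EC50(early)/EC50(late) for both compounds. Then R(late)/R(early) = S_A/S_B.

3. Take log(S_A/S_B) from each independent experiment and test the mean against zero. If it differs, sample more times to learn whether R levels off.

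4. Measure an upstream event, such as pathway phosphorylation relative to a loading control, over the first several hours. Use each compound's EC80 and state which readout time defined it. Equal molar doses would confuse speed with strength of stimulation.

5. If the shifts are alike, quote a single ratio for the interval tested. If they differ, quote every ratio with its time and call none of them the true potency difference. Should further work be impossible, state your incubation time and warn that the gap could be very different at others.

Be careful about explaining any delay by binding mode, because a very dilute compound may simply bind or accumulate slowly. There is also too little evidence to predict the drift for a new pair, so measure yours directly. You can set this concern aside for a measurement shown to be at equilibrium.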